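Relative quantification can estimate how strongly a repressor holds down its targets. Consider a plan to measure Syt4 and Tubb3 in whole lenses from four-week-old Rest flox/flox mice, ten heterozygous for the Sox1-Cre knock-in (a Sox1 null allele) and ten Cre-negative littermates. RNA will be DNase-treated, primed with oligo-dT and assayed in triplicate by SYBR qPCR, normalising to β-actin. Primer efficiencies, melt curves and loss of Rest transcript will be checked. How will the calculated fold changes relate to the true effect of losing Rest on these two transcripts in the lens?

If these fold changes proved wrong despite good efficiencies, clean melt curves and confirmed Rest loss, the cause would probably lie in what the two groups of lenses contain, which those checks do not examine.

One candidate is the driver. Every mutant lacks one Sox1 copy and no control does, so the two genetic changes are formally confounded. Sox1 matters in the lens, notably for γ-crystallin expression and fibre elongation, but the severe defects belong to homozygous nulls, and heterozygous lenses are essentially normal. To mislead, halving Sox1 dosage would have to shift these neuronal genes by an amount comparable to removing their direct repressor. That is unlikely, although Sox1-Cre mice with wild-type Rest would be useful if the effect proved marginal.

A second candidate is β-actin, which could shift if Rest loss disturbs fibre differentiation. Any such change passes inversely into both ratios, so a 1.5-fold rise would make a true sixfold induction read as fourfold. However, actin is abundant in both epithelium and fibres, and erasing or inventing a severalfold induction would require a severalfold change. This is mainly a concern for grossly damaged lenses, which would be apparent at dissection.

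The third candidate is adhering retina, which is rich in both transcripts and would raise the control baseline, compressing the ratios. A four-week lens lifts out as a discrete, encapsulated body that is readily cleaned, so substantial carryover is avoidable. Assaying rhodopsin in the same cDNA would reveal it.

The calculated fold changes should therefore approximate the true effect of Rest loss in direction and rough size, with both transcripts most likely increased. They represent whole-lens averages at four weeks, and a very large ratio will be less precise if the control signal approaches the detection limit. The plan is reasonable as it stands.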